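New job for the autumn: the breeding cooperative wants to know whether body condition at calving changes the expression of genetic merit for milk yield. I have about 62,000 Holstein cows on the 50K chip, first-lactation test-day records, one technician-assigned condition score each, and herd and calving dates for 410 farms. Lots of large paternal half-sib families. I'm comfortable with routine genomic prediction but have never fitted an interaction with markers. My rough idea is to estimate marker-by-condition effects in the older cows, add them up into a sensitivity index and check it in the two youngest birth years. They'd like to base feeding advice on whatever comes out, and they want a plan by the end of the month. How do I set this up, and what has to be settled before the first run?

Your idea is workable, but I'd estimate the index with a genomic reaction norm model, giving each cow correlated genetic effects for yield level and slope on centred condition score. The slope GEBV is your sensitivity index. BLUPF90 can fit this; estimate variances on 15,000 or so cows from whole herds, then solve for everyone.

Start with 305-day yield, fitting herd-year-season, calving age and a curve for condition. Allow residual variance to differ by condition class, or unequal noise can appear as genetic sensitivity.

Before running, settle whether technicians score alike, how near calving they scored, and whether there is enough spread within herds and sire families. Condition is heritable and genetically correlated with yield, so also plan a bivariate analysis and a rerun using condition minus its breeding value.

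Keep your two youngest years for validation, but add folds holding out whole sire families, because shared sires flatter accuracy. Test index by condition alongside both main effects, ordinary GEBV and GEBV by condition, clustering errors by sire and herd. Agree beforehand what matters: a genetic correlation between thin and fat cows above about 0.8 usually means limited reranking. If slopes prove too noisy, fall back on GEBV by condition alone.

Tell the cooperative now that this cannot show what changing feed would do. That needs a randomised feeding trial within herds, tracking health and fertility too.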